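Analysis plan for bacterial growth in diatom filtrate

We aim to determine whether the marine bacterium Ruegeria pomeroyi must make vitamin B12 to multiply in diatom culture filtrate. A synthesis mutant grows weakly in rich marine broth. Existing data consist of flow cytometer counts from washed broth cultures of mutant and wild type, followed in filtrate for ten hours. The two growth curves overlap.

These curves will not establish dispensability, because retained B12 could meet demand in filtrate despite the broth defect. Our primary comparison will use both strains pre-grown in defined medium with B12 titrated to restrict mutant yield while preserving viability. Cultures given ample B12 will serve as controls. We will test every inoculum with and without added B12, calculating doublings as log2(final/initial count). A rescuable defect unique to depleted mutants will indicate probable carryover, which remains unproven in this system. We will conclude dispensability only if depleted mutants match wild type over many generations.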